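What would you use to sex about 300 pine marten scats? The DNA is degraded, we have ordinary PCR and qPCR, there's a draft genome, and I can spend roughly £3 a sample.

I'd use a duplex probe qPCR with a short Y target, such as SRY, and an X target, such as ZFX, as the amplification control. Keep both around 70 to 100 bp, with the Y product no longer than the X, so degradation doesn't make males look female. Start from published mustelid assays and check them against your genome. If that came from a female, use public Martes SRY sequences. Choose sites that mismatch vole, mouse, squirrel, rabbit and human DNA, since male prey can give false males.

Validate on several known males and females, plus prey and fox DNA, and dilute male DNA to find where Y starts dropping out. Run triplicate 10 µl reactions with 2 µl extract, an inhibitor-tolerant mix, about 400 nM primers, 200 nM probes and 0.4 µg/µl BSA, for 45 cycles with annealing near 60°C. Include both sexes, extraction blanks and no-template controls on each plate.

Call a male when Y amplifies in at least two replicates. Call a female only when all three lack Y and the X signal is comfortably stronger than your dropout limit. Repeat anything else neat and diluted 1:5, which helps reveal inhibition, and leave persistent failures unassigned.

Expect roughly £2 to £3 a sample including probes, assuming the DNA is already extracted. Commercial stool kits could take the whole budget. If extraction must be included, swab the scat surface, which also enriches for marten DNA, use a homemade silica or magnetic bead method, and run the targets separately with SYBR and melt curves. Ordinary duplex PCR on a 3 to 4% gel is cheaper still, but less sensitive, and needs products about 30 bp apart.

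Unless species is already confirmed, screen first with a short marten-specific mitochondrial assay. Fox scats are easily mistaken for marten, and dropping those and the hopeless extracts saves money for repeats.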